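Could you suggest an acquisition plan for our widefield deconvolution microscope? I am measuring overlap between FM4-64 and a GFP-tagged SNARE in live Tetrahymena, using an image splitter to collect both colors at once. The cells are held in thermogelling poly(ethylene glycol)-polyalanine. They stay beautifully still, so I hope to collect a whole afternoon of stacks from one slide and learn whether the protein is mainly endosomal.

Tetrahymena held under a coverslip increasingly show apparent multivesicular phagosomes, whose FM4-64 can pass for endosomal signal and distort overlap. Polyethylene oxide is particularly associated with this, but your gel also needs screening. Before each stack, hide GFP and focus through the dye image, looking for phagosome-sized bodies enclosing smaller vesicles. Acquire and analyze only cells with few or none, using a rule fixed beforehand. The timing is not well established, so watch one trial mount, note when affected cells become common, and change slides sooner than that throughout your afternoon.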